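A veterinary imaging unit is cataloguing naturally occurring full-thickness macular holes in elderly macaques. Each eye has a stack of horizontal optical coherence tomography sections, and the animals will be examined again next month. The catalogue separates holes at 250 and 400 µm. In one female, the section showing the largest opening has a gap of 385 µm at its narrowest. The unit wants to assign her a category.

**1. Most people would enter 385 µm as medium. What does that overlook?**

Size means the narrowest gap in the hole's widest direction. Oval holes usually point away from horizontal, so horizontal sections read low.

**2. What should the unit do?**

It should center about 24 radial sections on the hole, choose the widest meridian, and measure its waist parallel to the pigment epithelium.

**3. What should be recorded meanwhile?**

Record "385 µm, horizontal, possibly large." Standard human rasters fall roughly 50 µm short, but the macaque shortfall needs checking by scanning both ways.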